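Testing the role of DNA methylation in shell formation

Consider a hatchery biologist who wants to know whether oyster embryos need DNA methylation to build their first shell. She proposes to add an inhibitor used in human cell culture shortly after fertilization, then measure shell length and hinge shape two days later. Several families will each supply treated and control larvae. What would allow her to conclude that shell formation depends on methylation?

She must first show that the treated larvae have lost methylation. A misshapen shell cannot establish this. In early embryos of the worm *Owenia* and the anemone *Nematostella*, cytidine analogs cause harm while removing little methylation. Conversely, GSK-3484862 lowers *Nematostella* methylation about sixfold without visible defects. Analogs can also work strongly, as 5-azacytidine does in *Daphnia*. The reasons for these differences are unknown, so she must test oysters at the stage she intends to treat.

The work begins with a parallel pilot of several compounds, including GSK-3484862 and zebularine, each at several doses with matched solvent controls. She records cleavage, gastrulation, survival and organ formation. Disorganized embryos are tallied apart from patterned larvae, since an embryo that never gastrulates says little about shell building.

The decisive measurement is global methylation in replicate batches. Shallow enzymatic methyl sequencing is sufficient, with unmethylated and methylated DNA spiked in to verify conversion. If C is the control level and T the treated level, absolute loss is C − T and relative loss is (C − T)/C. Both are reported, and the assay is repeated in the main experiment. A slight, dispersed loss need not yield significant differentially methylated regions. Should she also examine shell gene expression, she must check that responding loci were methylated in controls and seek independent support.

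Three outcomes guide her choice. If methylation is unchanged, she alters the compound, dose or timing, however dramatic the shells. If it falls and development is normal, she proceeds with a study sized for the measured loss. If it falls and defects appear, including shell defects, toxicity remains a competing explanation, and she needs a second method, such as genetic disruption.

Her first spawning should therefore go to the pilot, with the shell study waiting on its methylation results.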